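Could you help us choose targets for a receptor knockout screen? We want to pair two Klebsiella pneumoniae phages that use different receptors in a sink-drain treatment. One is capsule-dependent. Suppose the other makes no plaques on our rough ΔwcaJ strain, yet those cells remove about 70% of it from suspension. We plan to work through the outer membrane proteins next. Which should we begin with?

Hold off on the screen, because both phages could still depend on capsule. In K. pneumoniae K7, rough, plaque-resistant ΔwcaJ cells keep high-molecular-weight polysaccharide and adsorb most GH-K3 phage within an hour, whereas a similar-looking mutant binds almost none. Leftover capsule is a possible explanation, though unproven. Laboratories get differing results, so test your own strain.

Set up ΔwcaJ, a different capsule mutant, the wild type and a cell-free control at 37°C. Use 2 × 10⁹ CFU/ml and 2 × 10⁷ PFU/ml. Titer free phage at 10 and 60 minutes, sampling the wild type before progeny appear. The second mutant matters most, since mutants can differ about tenfold.

For any mutant that binds, run purified polysaccharide beside wild-type extract on 12% SDS-PAGE and stain with alcian blue. If large polymer remains, first try a capsule-specific depolymerase on the cells.

If band and binding vanish together, look for another partner phage. If cells chemically shown to lack capsule still bind, start the screen, with OmpC and lipopolysaccharide among your candidates.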